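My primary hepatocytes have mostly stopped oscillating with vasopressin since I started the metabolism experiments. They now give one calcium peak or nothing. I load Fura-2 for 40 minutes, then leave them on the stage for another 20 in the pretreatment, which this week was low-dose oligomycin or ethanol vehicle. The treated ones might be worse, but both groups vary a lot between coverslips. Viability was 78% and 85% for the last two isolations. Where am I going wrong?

My best bet is the extra 20 minutes on the stage, since your vehicle group is failing too. A static bath can evaporate, drift in temperature and, with bicarbonate buffer, turn alkaline. Warm hepatocytes also export Fura-2.

Using one isolation, compare immediate stimulation, 20 minutes in buffer alone, and 20 minutes in ethanol, with three coverslips each.

1. If waiting alone spoils the response, perfuse with HEPES buffer at a steady temperature, containing 5 mM glucose, 1 mM lactate and 0.1 mM pyruvate. Keep the shutter closed. If both raw signals fade, suspect dye loss and shorten the wait.

2. If only ethanol fails, switch to DMSO at 0.1% or less. Even 0.1% ethanol is 17 mM, enough to shift hepatocyte redox state.

3. If everything fails, titrate fresh vasopressin from 0.1 to 3 nM. Sensitivity varies between isolations, with too little giving nothing and too much giving one peak and a plateau.

4. If no dose works, reduce calcium buffering by loading 2 µM Fura-2 for 20 to 30 minutes.

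Your viability is slightly low, so fall back on a Percoll cleanup if responses remain patchy. Judge oligomycin only once controls oscillate, ideally by adding it to cells already spiking so each is its own control. Even low doses may deplete hepatocyte ATP.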